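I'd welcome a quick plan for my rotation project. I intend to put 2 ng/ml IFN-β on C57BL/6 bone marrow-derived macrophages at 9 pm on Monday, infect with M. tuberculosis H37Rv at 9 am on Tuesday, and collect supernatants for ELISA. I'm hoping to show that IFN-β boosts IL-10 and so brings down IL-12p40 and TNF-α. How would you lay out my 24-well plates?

Monday night's dose will boost IL-10, but it will also raise IL-12p40 and, to a lesser degree, TNF-α. Why a long lead does this is still an open question. To bring those two down, add IFN-β with the bacteria.

Use six columns, pairing IFN-β with vehicle at 12, 8 and 0 h before infection. Keep medium handling uniform, infect every column on Tuesday at 9 am, and collect 24 h later. Analyze each pair separately, predicting more p40 in the two early pairs and about two-thirds less in the last.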